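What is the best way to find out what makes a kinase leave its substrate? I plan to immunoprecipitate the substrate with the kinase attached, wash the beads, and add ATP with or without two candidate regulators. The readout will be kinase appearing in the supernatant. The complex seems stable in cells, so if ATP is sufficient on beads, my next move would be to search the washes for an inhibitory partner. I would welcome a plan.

Release data come from a complex that has been through lysis and washing, which can remove bound nucleotide as well as proteins. That is the favored, though unconfirmed, explanation for how tagged, overexpressed human aPKCι–Par6α behaves on Llgl2 beads at 16 °C. ATP alone quickly releases most of it, but after ADP preloading, efficient release also requires active Cdc42 and Crumbs3 peptide. Other kinases may differ, so test yours.

Split one preparation three ways: a mock preload, a preload with 10 μM ADP and 10 mM MgCl₂, and ADP delivered with the ATP. Match final nucleotide concentrations in the latter two. Add 100 μM ATP, with and without your candidates, and measure at 2.5 and 15 minutes at 16 °C.

Equal slowing by both ADP treatments suggests simple competition. If neither slows release, try longer loading, no nucleotide-free washes afterward and different ADP:ATP ratios, though none is sure to help. Hunt for lost partners if that fails. If preloading alone holds the kinase and your candidates release it, preload from then on.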